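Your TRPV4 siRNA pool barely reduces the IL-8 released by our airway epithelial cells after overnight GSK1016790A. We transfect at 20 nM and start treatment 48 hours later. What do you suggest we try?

Check knockdown first, as residual TRPV4 is the likeliest cause. Compare mRNA and the acute GSK1016790A calcium response against a non-targeting control.

If mRNA falls by less than about 70%, optimise delivery by reverse transfecting subconfluent cells at 20 to 50 nM. Differentiated cultures may need lentiviral shRNA. If mRNA falls but calcium persists, wait 72 to 96 hours for protein turnover and lower the agonist to around its EC50, since saturating doses can mask partial knockdown.

Alongside, pretreat with the antagonist GSK2193874 at about 300 nM. If IL-8 persists despite blocked calcium entry, suspect an off-target effect or contaminated stock, and check viability. Include transfected wells without agonist, because transfection itself can induce IL-8.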